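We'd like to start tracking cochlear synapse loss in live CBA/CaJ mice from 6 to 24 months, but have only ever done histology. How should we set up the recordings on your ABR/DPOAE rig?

I'd record DPOAEs, ABR wave 1 and an envelope following response (EFR) every three months. Wave 1 and the EFR track synapse loss, while DPOAEs flag the outer hair cell decline that complicates interpretation, especially of the EFR, after about 18 months.

Use ketamine/xylazine (100/10 mg/kg IP, less in the oldest mice) and hold body temperature at 37 °C. Place needles at the vertex and below the pinna, with a ground near the tail and impedances under 3 kilohms. Calibrate in the ear each session, and allow about 40 minutes per mouse.

For ABRs, use 5 ms pips with 0.5 ms ramps at 8, 16 and 32 kHz, alternating polarity at about 30 per second. Step from 10 to 80 dB SPL, with 512 averages and a 300 to 3,000 Hz filter. Start with wave 1 amplitude at 60 dB as your readout at 16 and 32 kHz, since it tends to track age-related synapse loss better than amplitude at 80 dB or growth slope. If it's hard to measure in old ears, add averages before raising the level. Record DPOAEs at matching f2 frequencies, with f2/f1 at 1.2 and L2 10 dB below L1.

For the EFR, modulate 16 and 32 kHz carriers near 1 kHz to favor the nerve, using a rectangular envelope with a 25% duty cycle at 70 dB SPL. Sinusoidal modulation also works, but gives smaller responses.

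First test a few mice twice, a week apart, to learn your repeatability. Enroll about a third extra for attrition, and take some ears for histology at 6, 12 and 18 months to anchor the recordings to counts and check your choice of level.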